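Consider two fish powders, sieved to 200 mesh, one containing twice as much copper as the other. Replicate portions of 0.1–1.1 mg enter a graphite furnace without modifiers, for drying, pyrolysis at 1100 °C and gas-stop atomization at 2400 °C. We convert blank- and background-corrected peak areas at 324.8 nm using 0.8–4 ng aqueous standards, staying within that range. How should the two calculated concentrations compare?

I start with what the detector sees, which is absorption at 324.8 nm by free copper atoms, integrated over their time in the tube. Smoke and salt vapour from the fish could also attenuate the beam, but pyrolysis at 1100 °C removes most of the organic matter and much of the volatile salt, and background correction handles the modest remainder. Copper from the graphite or handling appears in the blank. If a powder contained no copper, I would expect a corrected area near zero, far below the 0.8 ng standard.

My main question is whether copper in solid fish gives the same area per nanogram as copper from solution. The residue could delay its release, or chloride could carry some away before atomization. But these are finely ground portions of about a milligram at most, leaving very little ash. Copper is generally retained at around 1100 °C, and 2400 °C is adequate to atomize it. A delayed or broadened peak changes height much more than area, so I would expect any remaining bias to be roughly ten percent or less.

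Would that alter the comparison? A proportional bias shared by both powders cancels in the ratio. To erase a twofold difference, the richer powder would have to give half the response per nanogram of the other, and nothing about two similarly prepared fish powders suggests that. A matrix effect that grew with loading would show up as a trend in calculated concentration with portion mass, which these replicates already let me check.

I therefore expect the calculated concentrations to stand at about 2:1, once each copper mass is divided by its portion mass. The smallest portions will scatter most, but the richer powder should read about twice as high, and aqueous calibration is reasonable here.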